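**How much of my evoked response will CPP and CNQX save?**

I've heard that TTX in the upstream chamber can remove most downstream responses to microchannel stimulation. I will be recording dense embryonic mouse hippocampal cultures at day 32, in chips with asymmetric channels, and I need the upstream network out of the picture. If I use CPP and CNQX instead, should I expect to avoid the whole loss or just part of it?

**Accepted answer**

Use CPP plus CNQX upstream at 50 µM, and expect to keep downstream evoked spiking near baseline while upstream responses vanish. Your cells, chip and age fall within the range where that holds. With TTX, the expectation is that only about one response in ten survives, despite a normal downstream spontaneous rate.

You can't turn that into an exact percentage rescued by switching. The TTX figure applies to network responses in cultures about three months old, whereas the antagonist expectation applies to spike counts at three to seven weeks. Either difference could contribute. TTX probably gets into the channels and blocks the axons, but older cultures might instead need upstream bursts in order to respond.

Run the session this way:

1. Collect spontaneous activity and an evoked baseline, using 200 biphasic pulses at ±800 mV and 260 µs per phase, spaced 3 seconds apart.
2. Perform a sham medium exchange and record again. Drop the first 20 minutes after this and any other handling.
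3. Add the antagonists upstream to their final concentration of 50 µM.
4. Keep the downstream level about 2 mm higher, giving roughly 17 Pa against drug spread. Don't count on that to shield the channels.
5. Stimulate again and count spikes on both sides from 10 to 300 ms after each pulse. Check for leftover upstream firing, since intrinsic and directly evoked spikes survive synaptic blockade.

Timing will shift somewhat. Large downstream responses should peak around 20 ms sooner, and large spontaneous bursts should be slightly weaker and about 30% closer together, whether from the drugs, handling or elapsed time. Your counts also include recurrent activity, so calling anything monosynaptic requires early, time-locked spikes that disappear with downstream receptor blockade.

For keeping the evoked response in your day-32 cultures, the antagonists are the best bet, so go with them.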